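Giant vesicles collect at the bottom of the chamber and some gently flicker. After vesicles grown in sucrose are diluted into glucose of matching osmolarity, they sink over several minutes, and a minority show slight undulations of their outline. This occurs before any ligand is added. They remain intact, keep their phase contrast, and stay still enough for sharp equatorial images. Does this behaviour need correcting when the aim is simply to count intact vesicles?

No, both behaviours are normal, and you can go ahead and count. Sucrose solution is denser than glucose solution at the same osmolarity, so the vesicles sink, which conveniently gathers them near one focal plane. The flickering is ordinary thermal motion in membranes with a little spare area and low tension. Vesicles vary in tension, so it usually shows in only some of them. Their retained phase contrast tells you that the sugars are staying separate and the membranes are sealed.

For consistent counts, load the same volume at the same dilution and allow a fixed settling time. Ten to fifteen minutes is a reasonable start, although small vesicles and deep chambers take longer. You can check once by recounting a few fields five minutes later to see that the number has levelled off. Vesicles also settle in the tube after dilution, so mix gently before each aliquot and use a wide-bore tip.

Choose about ten fields in a preset pattern, aiming for at least a hundred vesicles per chamber. Count those with a continuous outline and retained contrast above a fixed diameter, such as 5 µm, and include the flickering ones.

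When you add ligand, make it up in the same glucose solution and run a vehicle-only chamber alongside, since pipetting can sweep settled vesicles out of view and look like loss. Keep the chambers covered so that evaporation doesn't shift the osmolarity.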